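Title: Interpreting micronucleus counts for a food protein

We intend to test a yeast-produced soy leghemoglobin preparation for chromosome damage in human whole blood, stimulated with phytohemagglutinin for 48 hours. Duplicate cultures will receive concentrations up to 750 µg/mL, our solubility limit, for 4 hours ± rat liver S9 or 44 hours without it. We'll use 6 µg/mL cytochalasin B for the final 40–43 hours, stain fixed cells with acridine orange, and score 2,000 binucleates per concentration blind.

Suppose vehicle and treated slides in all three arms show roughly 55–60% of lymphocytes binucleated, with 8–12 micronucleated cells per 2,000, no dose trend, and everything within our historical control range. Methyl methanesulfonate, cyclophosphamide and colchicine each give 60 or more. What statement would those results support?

I picture a lymphocyte that has spent 48 hours in phytohemagglutinin and is cycling when the preparation arrives. It sits in the material for four hours and is washed, or stays in it for 44. If a chromosome breaks or lags, the cell must pass through mitosis before that becomes a micronucleus, and cytochalasin B then holds both daughter nuclei in one cytoplasm.

My first concern is that the preparation might stall the cell, so that damage never becomes visible. That would require a substantial loss of dividing cells, leaving treated slides dominated by mononucleates. Instead, 55–60% are binucleated in treated and vehicle cultures alike, including after continuous exposure. The cells are dividing about as readily as usual, so arrest is not hiding an effect. I would still report the proliferation index, including multinucleates, as the formal measure of cytostasis.

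I also wonder whether a damaged cell could slip out of the scored population during the long wait before fixation. Some will attempt a second division and become multinucleate, but that would have to remove nearly all the extra micronucleated cells. Binucleates remain plentiful, and the positive controls give at least five times the background, so the schedule evidently captures both breakage and chromosome loss. The cyclophosphamide response also shows that the S9 was active.

I would call this a valid negative result, with a background of 0.4–0.6% micronucleated cells against at least 3% in the positive controls. The supported statement is that, under these test conditions, the soy leghemoglobin preparation did not induce micronuclei in cultured human lymphocytes at concentrations up to the solubility limit of 750 µg/mL, after four hours with or without S9 or 44 hours without it. It showed no evidence of clastogenic or aneugenic activity and no appreciable inhibition of division.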